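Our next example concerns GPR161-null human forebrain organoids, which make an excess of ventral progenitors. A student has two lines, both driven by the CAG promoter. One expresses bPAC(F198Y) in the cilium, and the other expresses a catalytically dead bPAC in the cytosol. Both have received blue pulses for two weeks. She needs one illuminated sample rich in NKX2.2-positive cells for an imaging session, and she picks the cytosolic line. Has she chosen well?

She has. A cytosolic line becomes a poor source of ventral cells when it carries a working cyclase that is strongly expressed and lit for days. Prolonged cAMP elevation can then suppress the ventralisation caused by GPR161 loss, even from outside the cilium. But her cytosolic protein is catalytically dead, so it makes no cAMP however long the lamp runs. Those organoids should stay about as ventral as the parental mutant, while the active ciliary line shifts dorsally. She should stain a sibling for NKX2.2 as usual and take the cytosolic sample to the microscope.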